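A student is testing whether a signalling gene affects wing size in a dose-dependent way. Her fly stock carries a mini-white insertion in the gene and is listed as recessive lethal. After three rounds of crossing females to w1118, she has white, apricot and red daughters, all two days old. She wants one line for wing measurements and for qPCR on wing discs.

**1. Which daughters should she breed?**

She should breed apricot and red females separately. The shades may reflect two insertions recombining apart, and the intended one could be apricot. After egg laying, she should test each founder by PCR with one primer in the transposon and another in the flanking gene. Positive flies might still carry both insertions, so she continues until only one pigmented shade segregates, then retests.

**2. Could she simply keep whichever line is lethal or has altered expression?**

No. Each insertion may be lethal by itself, and a line lacking her allele may even make extra target mRNA. The evidence for this comes from one stock and gives no general rule about colour, so she needs the junction product to identify hers.

**3. What reduction should the verified heterozygotes show?**

It need not be half. Because ΔΔCt = −log2(expression ratio), a ratio of 0.75 shifts the result by only about 0.4 cycles. She should plan around six biological replicates against white-eyed siblings, keeping any second-insertion line as another control.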